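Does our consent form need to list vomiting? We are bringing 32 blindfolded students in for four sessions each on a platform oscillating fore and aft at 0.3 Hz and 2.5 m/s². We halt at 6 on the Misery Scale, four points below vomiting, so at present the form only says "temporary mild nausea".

Misery Scale scores rank symptoms without telling you how much time separates them. People can go from 6 to retching or vomiting within 30 seconds, even after a long steady stretch. Across four sessions, expect that in roughly a quarter of participants: 32 × 0.25, or about eight students. The evidence is thin, so pilot and keep observing after the platform halts.

So yes, list it as expected and arrange bowls and cleaning. If that is unacceptable, halt at the first rating of 5 or higher, or 4 for more caution, with changes reported immediately. Neither cutoff is proven to prevent it.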